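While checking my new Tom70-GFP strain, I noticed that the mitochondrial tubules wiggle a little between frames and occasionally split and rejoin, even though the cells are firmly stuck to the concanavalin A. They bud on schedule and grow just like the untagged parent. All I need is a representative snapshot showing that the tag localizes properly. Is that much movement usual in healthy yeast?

Yes, that is normal. Healthy yeast mitochondria move along actin cables and continually divide and fuse, so wiggling tubules with occasional splitting and rejoining are just what you should see. Concanavalin A only holds the cell wall still. With normal budding and growth as well, your strain sounds fine.

For the snapshot, I would do the following:

- Use mid-log cells in synthetic medium, since YPD adds background fluorescence.
- Start with exposures of about 50 to 200 ms and modest illumination to limit blur and bleaching.
- Take a quick stack through the whole cell, about 5 to 6 µm in 0.3 µm steps, and show a maximum projection with a brightfield image and scale bar. If movement doubles some tubules, use a single plane near the top of the cell.
- Image within about ten minutes of mounting under a coverslip, because oxygen and nutrient depletion can alter the network.

You should see branched tubules near the cortex, extending into the bud, with little cytosolic signal. Tom70 is in the outer membrane, so wider stretches may look brighter at the edges. If you need formal colocalization for a figure, stain with 50 to 100 nM MitoTracker Red CMXRos for 15 to 20 minutes, wash, and capture both channels at each plane. Otherwise, the GFP image is enough.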